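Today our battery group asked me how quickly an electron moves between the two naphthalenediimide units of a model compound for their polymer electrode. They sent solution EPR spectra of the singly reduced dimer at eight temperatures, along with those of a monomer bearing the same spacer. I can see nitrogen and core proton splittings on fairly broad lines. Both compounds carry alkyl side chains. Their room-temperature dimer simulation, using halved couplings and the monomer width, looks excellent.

I am tempted to reuse that width, but what is inside it? Spacer and side-chain protons may contribute splittings that I cannot see. Hopping would narrow their contribution by up to √2, while a finite rate would broaden the lines again. The excellent fit could reflect that cancellation, so I cannot conclude that exchange is fast or that those protons are irrelevant.

I need frozen-solution proton ENDOR of both compounds first. If the spectra match, I can transfer the monomer couplings. I will trust DFT isotropic values only once the calculated tensors reproduce the ENDOR, since DFT may put too much spin on the spacer.

Then I will exchange the largest hidden couplings alongside the resolved ones. I must refit the monomer's residual width at each temperature with exchange negligible, or I will count those protons twice. Only then can I fix the widths and fit the dimer's rate.

I expect omitting them to inflate the rate, but that rests mainly on theory, and this is a different material. I will run both versions.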